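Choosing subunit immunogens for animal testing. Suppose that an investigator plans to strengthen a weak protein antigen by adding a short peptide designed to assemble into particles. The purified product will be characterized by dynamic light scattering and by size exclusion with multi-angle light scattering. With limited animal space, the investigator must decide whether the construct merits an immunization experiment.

Apparent monomers can be superior immunogens. In mice, a β-annulus fusion of one viral receptor-binding domain sizes mainly as monomer, yet lingers longer in lymph nodes and elicits substantially stronger antibody responses. Other combinations require their own evidence, and the best selection rule remains unsettled.

Unless the product or epitope requires a defined assembly, admit any pure, soluble, folded short-peptide fusion. Use the affinity-purified material without trimming it to the monomer peak. Immunize about six mice each with fusion or otherwise matched unfused antigen, and choose by titers and neutralization after priming and boosting.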